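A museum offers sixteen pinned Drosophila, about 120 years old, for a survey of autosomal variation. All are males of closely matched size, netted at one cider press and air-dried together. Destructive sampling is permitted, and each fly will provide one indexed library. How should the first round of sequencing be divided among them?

Damage to irreplaceable specimens would normally be the first concern, but the museum has agreed to their loss.

With bodies dried in air, one should ask whether some took longer to dry, since those may have decayed further. This is a possible reason why the larger, female flies can give weaker libraries than males. Findings vary among laboratories, so a series containing both sexes would call for a check.

That imbalance requires a difference in size or sex, and these flies have neither. Their libraries will vary, but no group can be singled out beforehand. Nor does smallness disqualify them, since a 1 mg male can yield a good genome after a century.

Pool the libraries in equal molar amounts, as usual, and give each one sixteenth of the reads.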